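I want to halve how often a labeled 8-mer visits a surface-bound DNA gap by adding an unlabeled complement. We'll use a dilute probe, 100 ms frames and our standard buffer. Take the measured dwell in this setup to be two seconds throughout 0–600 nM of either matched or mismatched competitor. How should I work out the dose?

A free rival sharing a site with a briefly bound occupant raises the question of whether it also ends visits early, probably by displacement. Complementary oligos at 100–600 nM can do that in DNA gaps without a toehold, so that a blocking model overestimates dwell. Labs disagree on how widely it happens, which is why each setup needs its dwell checked against matched and mismatched competitors.

Your premise already supplies that check. Dwell is constant across your range, and twenty frames per average visit is ample for detection, so pure blocking is the appropriate model.

Count arrivals per molecule at several competitor concentrations C. With dilute probe, fit f = f₀/(1 + C/K), where f₀ is the frequency without competitor. Provided the fitted K lies within your range, use that concentration and keep your present exposure.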